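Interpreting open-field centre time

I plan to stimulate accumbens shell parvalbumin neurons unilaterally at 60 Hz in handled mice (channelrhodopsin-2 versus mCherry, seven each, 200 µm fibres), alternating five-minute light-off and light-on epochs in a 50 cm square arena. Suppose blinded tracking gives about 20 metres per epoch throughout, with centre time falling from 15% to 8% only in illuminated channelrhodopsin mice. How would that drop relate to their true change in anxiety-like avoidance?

Our tracker records only position, so we are explaining a fall from 45 to 24 seconds in the centre per epoch. What could do that if avoidance were unchanged?

We could have a motor effect. Substantial freezing or slowing should reduce distance, yet we keep 20 metres throughout. Unilateral stimulation could bias turning without changing distance, but nearly halving centre time would probably take conspicuous circling, which is not the likeliest result of stimulating shell interneurons. We can check that in the existing tracks.

We could also have visible light, heating or tether drag pushing mice towards the walls. The mCherry mice share all three, however, and do not shift. Likewise, habituation would affect both groups and would not follow the alternating light epochs. Without an effect of stimulation, we would expect both groups to stay near 15% or drift together.

So we can read the drop as a fair reflection of a real, stimulation-linked increase in anxiety-like avoidance, with no evident reason for it to be substantially inflated or masked. Its size is seven percentage points, or about 47% less centre time, which describes the behaviour in this arena rather than a proportional change in anxiety itself.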